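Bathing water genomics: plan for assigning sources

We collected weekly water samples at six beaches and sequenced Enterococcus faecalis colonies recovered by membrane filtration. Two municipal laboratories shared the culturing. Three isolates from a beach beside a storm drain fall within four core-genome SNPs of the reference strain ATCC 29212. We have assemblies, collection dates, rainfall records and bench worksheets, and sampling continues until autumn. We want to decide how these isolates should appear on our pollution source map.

A control strain's descendants can live outside laboratories without measurably diverging in their core genomes, so discarding close matches can erase real findings. The evidence comes from Salmonella ATCC 14028 and may not extend to this enterococcus. We will consider bench contamination, a laboratory-linked introduction and environmental circulation.

1. We will first test for circulation by reviewing related public genomes and confirming their provenance with submitters. Independent recoveries by laboratories that do not use ATCC 29212 would support it.
2. We will check every handling laboratory's actual controls and dates. Manual filtration alongside this strain would favour contamination, while its absence would argue strongly against it.
3. We will compare entire assemblies, excluding contaminating DNA and sequencing controls. Engineered markers signal laboratory origin, and newly acquired natural plasmids or prophages suggest time outside. Lacking both resolves nothing.
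4. We will investigate animal, sewage and laboratory waste inputs to the drain.
5. We will have fresh water tested independently, since resequencing cannot exclude contamination during filtration.

Meanwhile, all three will be mapped as unresolved, without assuming that they share a source.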